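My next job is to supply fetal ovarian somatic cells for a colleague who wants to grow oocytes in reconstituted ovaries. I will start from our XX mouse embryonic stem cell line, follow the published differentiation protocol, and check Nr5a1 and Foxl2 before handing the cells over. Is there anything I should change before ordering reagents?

I remember that this protocol catches people out when they want Sertoli-like cells from an XY line. Those cells become female-like even with extra FGF9, and 20 μM IWR1 on day 4 shifts them toward a male fate.

My line is XX, though, and ovarian cells are the goal. High Foxl2 is exactly what I want, so I have no reason to add the inhibitor. I will follow the original protocol, including 14 μM CHIR99021 for the first two days, confirm Nr5a1 and Foxl2, and hand the cells over.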